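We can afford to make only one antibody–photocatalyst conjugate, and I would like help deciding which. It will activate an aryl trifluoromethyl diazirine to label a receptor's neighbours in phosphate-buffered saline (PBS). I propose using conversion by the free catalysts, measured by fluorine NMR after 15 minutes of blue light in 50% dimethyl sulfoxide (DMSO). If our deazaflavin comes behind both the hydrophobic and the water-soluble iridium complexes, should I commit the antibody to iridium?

Get buffer data before spending the antibody. One deazaflavin takes this type of diazirine to completion in some 5 minutes in PBS, but not quite there in 15 in 50% DMSO. A similar gap for yours could send the conjugation budget the wrong way.

Dilute 10 µL each of 10 mM diazirine and 1 mM catalyst, both in DMSO, into 1 mL of PBS at pH 7.4. Do this for the deazaflavin and the water-soluble iridium complex. After sealing and 10 minutes of argon sparging, give 1, 2, 5 or 15 minutes under a 30 W, 450 nm LED. Read the remaining diazirine against an internal standard and dark controls, then compare labelling on a test protein. The hydrophobic complex's DMSO result cannot place it in this ranking.

The scientist replies, "How much can I count on switching to buffer? What if the deazaflavin still does badly?"

For the deazaflavin I described, buffer gives complete conversion even with the 2% DMSO from stocks. It won't make every deazaflavin good, as some close relatives convert under half. Nor does it guarantee the best labelling, since water-soluble iridium labels albumin more strongly even when both convert fully. If yours trails in PBS or on protein, conjugate the water-soluble iridium catalyst.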